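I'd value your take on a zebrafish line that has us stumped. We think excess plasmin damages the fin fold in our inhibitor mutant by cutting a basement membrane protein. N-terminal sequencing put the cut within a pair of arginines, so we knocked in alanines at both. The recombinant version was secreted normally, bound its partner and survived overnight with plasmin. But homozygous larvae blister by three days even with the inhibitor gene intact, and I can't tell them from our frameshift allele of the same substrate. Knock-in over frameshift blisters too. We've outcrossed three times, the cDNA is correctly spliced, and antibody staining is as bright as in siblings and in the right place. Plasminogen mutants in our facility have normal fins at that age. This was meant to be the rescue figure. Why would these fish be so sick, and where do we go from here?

My best bet is that replacing both arginines overshot, giving you a protein that is present but inactive. The failure to complement the frameshift fits that, and normal secretion, staining and binding to one partner don't exclude it. Normal plasminogen mutants argue against a need for plasmin cleavage.

The alanines may have distorted the local structure, or the arginines may have a second job. The pair could belong to a basic patch that binds heparan sulfate, a receptor or another matrix protein. Or furin or a related convertase may normally cut there to mature the protein. Check conservation and the predicted structure, looking especially for another arginine three residues before the one that is cut.

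To separate these, blot sibling, knock-in and plasminogen mutant larvae. A processed band missing only from the knock-in points to maturation. Meanwhile, run both recombinant proteins over heparin with a gradient of 0.15 to 1 M NaCl. Earlier elution of the mutant supports lost binding. If neither differs, test other partners and look at matrix assembly by electron microscopy.

For the next allele, start by changing only the arginine just before the cut (P1) to glutamine, which removes the charge but keeps similar bulk. That may be enough, but remap any fragments because cleavage can shift to the remaining arginine. As backups, screen changes just after the cut that spare the pair where possible. Proline immediately after the cleaved bond usually blocks cutting but can disturb folding. Avoid lysine, which plasmin cuts well. Require plasmin resistance with normal binding and processing, then test rescue of the frameshift before making a line. Use mRNA or, for a large protein, an epidermal Tol2 construct, with wild type and the double alanine as controls.

Even a single change can be partly defective, so compare the new homozygotes with wild-type, frameshift and plasminogen mutant fish. Confirm reduced cleavage in the inhibitor mutant background, and score rescue before any defects of the allele itself appear.

For the rescue figure, start crossing the plasminogen allele into your inhibitor mutant now. Restored fins and loss of the fragment would establish plasmin dependence, even if the two functions of the site prove inseparable. Showing that this substrate is the critical target still needs a functional resistant allele, so your hypothesis remains untested by these fish.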